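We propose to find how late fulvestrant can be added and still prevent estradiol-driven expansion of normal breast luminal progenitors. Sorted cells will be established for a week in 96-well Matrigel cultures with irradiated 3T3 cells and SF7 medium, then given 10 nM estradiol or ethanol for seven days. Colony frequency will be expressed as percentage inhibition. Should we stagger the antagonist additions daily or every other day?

Either schedule measures fractions of the distance between vehicle and hormone, and your vehicle wells include a second cell type. When a reference generates signal of its own, that distance contracts. People measuring particle capture by bacteria meet this when their blank particles stick nonspecifically more than the test particles, probably through sugars, and subtraction understates the true capture.

Your fibroblasts can nearly double progenitor frequency unaided, which is probably why estradiol may add only a tenth or so on top. You would be dividing that sliver among time points, and might conclude that timing is irrelevant.

Please establish the window before choosing intervals. Seed 50,000 progenitors per well without fibroblasts, a density at which they can persist for two weeks. Compare vehicle, estradiol, estradiol with 500 nM fulvestrant, and fulvestrant alone. Findings differ among laboratories, so confirm that vehicle stays near input and look for roughly a doubling with hormone. Assay spare gels for PGR, GREB1, H19 and ESR1 after 24 hours, and consider another sample after seven days. PGR is usually induced, but unchanged PGR and TFF1 are insufficient grounds for dropping a preparation.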